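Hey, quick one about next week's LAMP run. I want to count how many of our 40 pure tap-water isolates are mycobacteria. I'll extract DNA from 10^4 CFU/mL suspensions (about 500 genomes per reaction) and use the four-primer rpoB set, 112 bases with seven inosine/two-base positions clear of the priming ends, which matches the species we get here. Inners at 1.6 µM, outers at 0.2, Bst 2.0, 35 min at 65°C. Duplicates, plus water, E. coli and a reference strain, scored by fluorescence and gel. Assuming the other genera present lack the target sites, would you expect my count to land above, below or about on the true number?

Let's start with what ordinary LAMP relies on: plenty of primer that anneals at 65°C and extends from a matched end. Could our degenerate positions undermine that? We have seven in 112 bases, or about two per primer, all clear of the priming ends. Inosine weakens pairing somewhat without splitting the pool. Each two-base position halves the perfectly matched fraction, but variants with one internal mismatch can usually still prime. That penalty could matter at a handful of copies, whereas we have about 500, from pure cultures of species the set matches.

Next we look at time. Without loop primers, 35 minutes is fairly short, and waxy mycobacterial cells can release less DNA than easily lysed bacteria. Poor extraction could therefore make a slow reaction late. If our 500 genomes actually reach the tube, though, widespread dropout is the less likely outcome. Running the reference strain through the same extraction at the same density checks both points.

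With the other genera lacking the sites and our negatives staying clean, we should land about on the true number. Any small error would most likely be a missed isolate.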